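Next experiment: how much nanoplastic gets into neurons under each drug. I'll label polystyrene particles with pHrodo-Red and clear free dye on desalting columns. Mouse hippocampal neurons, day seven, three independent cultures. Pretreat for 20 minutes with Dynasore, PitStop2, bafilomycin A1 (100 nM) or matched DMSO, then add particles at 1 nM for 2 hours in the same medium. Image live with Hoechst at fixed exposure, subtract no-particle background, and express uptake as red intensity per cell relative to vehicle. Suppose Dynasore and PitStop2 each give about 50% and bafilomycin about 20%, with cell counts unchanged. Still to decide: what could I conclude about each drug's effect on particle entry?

Your red signal is the number of internalised particles multiplied by their brightness, and pHrodo's brightness depends on acidity. Moving from about pH 5 to near neutrality dims it severalfold, very roughly five- to tenfold, depending on the conjugate. Bafilomycin at 100 nM is well above the low nanomolar concentrations that inhibit the vacuolar proton pump, and endosomes lose their acidity over minutes to tens of minutes. With 20 minutes of pretreatment and two more hours in drug, most particles will enter compartments that never acidify properly.

Completely normal entry could therefore give roughly 10 to 30% of vehicle intensity, which covers your 20%. Unchanged cell counts and background subtraction cannot distinguish that from blocked uptake.

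Dynasore and PitStop2 act on endocytic machinery, so reduced entry is a more plausible explanation for their results. However, a twofold signal loss could also come from particles being held in early endosomes, around pH 6 to 6.5, and Dynasore can itself impair acidification. Both also have off-target effects, so neither establishes a clathrin-dependent route.

You could conclude that Dynasore and PitStop2 halve the signal from particles in acidic compartments, consistent with reduced entry but not a firm measure of it. The bafilomycin result says essentially nothing about entry and most likely reflects dimmed dye. To measure entry, use particles with a pH-insensitive label and exclude surface-bound ones by quenching or confocal sectioning. Alternatively, clamp all groups to the same acidic pH with nigericin and monensin before imaging, again excluding surface particles. Adding bafilomycin only after normal uptake would show how much signal dimming alone removes.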